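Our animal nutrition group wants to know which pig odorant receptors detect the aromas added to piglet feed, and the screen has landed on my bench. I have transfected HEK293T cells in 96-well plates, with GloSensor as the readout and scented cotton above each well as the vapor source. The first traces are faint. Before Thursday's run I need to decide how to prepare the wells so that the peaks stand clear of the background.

Drawing off medium looks attractive because the aroma would arrive sooner, but it is likely to cost me signal. Going from 50 to 20 µL can sacrifice roughly two thirds of the peak, perhaps by stressing cells or removing substrate. I will fill every well to 50 µL and match them carefully. Since support for that figure is limited, I will also test 10 µL increments on either side, keeping the cotton clear of the medium, subtracting unstimulated wells of equal volume and comparing peaks over three independent runs.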